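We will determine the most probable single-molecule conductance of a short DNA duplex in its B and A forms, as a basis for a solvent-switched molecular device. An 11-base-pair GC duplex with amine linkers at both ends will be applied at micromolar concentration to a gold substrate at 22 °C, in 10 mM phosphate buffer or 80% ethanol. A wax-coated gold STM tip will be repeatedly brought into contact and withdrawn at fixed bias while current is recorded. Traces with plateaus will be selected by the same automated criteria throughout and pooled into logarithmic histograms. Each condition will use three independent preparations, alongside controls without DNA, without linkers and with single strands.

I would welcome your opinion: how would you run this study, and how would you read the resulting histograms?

A reproducible peak that is absent from the controls gives the duplex's most probable junction conductance in that solvent. Withdrawal could strain the DNA and shift this value. However, substantial unstacking or fraying should make the current fall steeply, ending the plateau, so the peak mainly samples intact duplexes. Mild strain adds breadth and is part of any break-junction measurement, with both forms pulled in the same way.

I would run the study as proposed, collecting a few thousand traces per preparation and confirming B and A forms by circular dichroism. Fit each logarithmic peak and compare the centres against the scatter between preparations. The straightforward reading of those peaks holds.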